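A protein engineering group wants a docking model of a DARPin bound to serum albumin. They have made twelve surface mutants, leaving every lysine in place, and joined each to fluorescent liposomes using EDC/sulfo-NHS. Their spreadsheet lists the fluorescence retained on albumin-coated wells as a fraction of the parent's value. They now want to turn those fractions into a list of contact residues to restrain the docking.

Consider how each reading arises. A liposome carries N proteins, of which a fraction f can reach albumin. With affinity K, its specific signal is schematically S = F(N × f, K).

A contact restraint assumes that S fell because K changed. That follows only if N × f stayed constant. Under random coupling, substitutions outside lysines can probably change both factors, so a noncontact mutation could erase the signal and misdirect the model. Equal input fixes neither factor, and normalizing to bound protein leaves f unknown.

Both must therefore be controlled experimentally. To standardize f, place the same Avi-tag on parent and mutants, at a terminus remote from the expected interface. Biotinylate with BirA, remove free biotin, and confirm labeling by gel shift. To standardize N, load equal molar amounts onto one purified neutravidin-liposome preparation. Titrate from roughly 1–4 nM protein at 1 µM lipid, stay at or below peak signal, and check blocker-only wells.

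This account of the artifact is tentative, and S still reflects avidity. Confirm the remaining losses by BLI with uncoupled protein, and check folding, before assigning restraints.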